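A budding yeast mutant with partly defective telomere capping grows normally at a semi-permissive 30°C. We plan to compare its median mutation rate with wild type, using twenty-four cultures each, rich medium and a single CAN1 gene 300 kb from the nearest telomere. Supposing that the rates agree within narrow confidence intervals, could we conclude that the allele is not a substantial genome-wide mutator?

Jackpot cultures need not trouble us, because medians of twenty-four resist them. The design does recall a subtler problem, in which a normal population figure conceals a few extreme individuals. In capping mutants that grow well, such cells can have hypermutable single-stranded DNA stretching over 70 kb, enough to quadruple mutation at 50 kb and make a reporter unrepresentative.

For that to happen, however, resection must reach the reporter. Its effect disappears by about 90 kb, and this gene lies more than three times as far inward. It therefore samples the chromosome interior, where a genome-wide mutator should also act. Compare the medians and their 95% confidence intervals in the ordinary way, and read close agreement as evidence against a substantial general increase.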